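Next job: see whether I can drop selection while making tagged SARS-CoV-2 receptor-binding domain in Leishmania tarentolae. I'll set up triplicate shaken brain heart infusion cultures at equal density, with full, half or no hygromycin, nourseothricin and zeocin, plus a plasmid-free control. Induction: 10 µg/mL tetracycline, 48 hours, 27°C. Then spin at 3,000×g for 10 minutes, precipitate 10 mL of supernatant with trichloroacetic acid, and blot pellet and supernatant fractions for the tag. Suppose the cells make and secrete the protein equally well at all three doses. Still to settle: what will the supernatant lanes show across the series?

Your supernatant lanes will reflect the protein that accumulated in the medium and how much of it you recovered, so I would consider whether either could vary with antibiotic dose.

Leaking or lysed cells could add intracellular tagged protein. To distort the series, though, that release would have to be a sizeable fraction of the secreted amount and differ between doses. If a few percent of cells lysed, the intracellular pool would need to be roughly ten times the secreted pool or more to matter, which your pellet lanes would reveal once you allow for the culture volume loaded. These cells carry the resistance markers, 48 hours at 27°C is ordinary culture, and 3,000×g is unlikely to rupture many. I would expect a minor contribution at most.

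Brain heart infusion also contributes material to the trichloroacetic acid pellet, which can hamper dissolving and broaden bands. But every sample contains the same medium, at tens of grams per litre, against roughly a tenth of a gram per litre of each antibiotic. There is little reason for recovery to track dose.

You should see a tagged band of about equal intensity at full, half and no antibiotics, absent from the plasmid-free control. Expect roughly 30 to 35 kDa for a typical domain with a small tag, possibly broadened by glycosylation. That would support dropping selection during the 48-hour production run, while keeping it on your maintenance cultures, since this does not test stability over many passages.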